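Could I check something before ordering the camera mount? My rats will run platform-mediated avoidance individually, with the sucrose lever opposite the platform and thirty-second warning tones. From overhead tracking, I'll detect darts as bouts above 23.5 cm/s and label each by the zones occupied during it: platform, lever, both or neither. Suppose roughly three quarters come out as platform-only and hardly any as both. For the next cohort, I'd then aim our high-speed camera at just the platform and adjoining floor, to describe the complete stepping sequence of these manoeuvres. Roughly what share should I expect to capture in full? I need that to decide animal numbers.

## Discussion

Can I read three quarters platform-only as three quarters filmed in full? Only if the label describes where the whole movement happens. So what does it describe? It lists the zones touched while the rat exceeds 23.5 cm/s. A complete stepping sequence also includes the turn, the push off and the braking, which can all fall below that speed.

What would a run from lever to platform look like? The rat is pressing for sucrose when the tone sounds. It turns and accelerates from rest. It may well leave the lever zone before crossing the threshold, then reach the platform still moving fast. That run spans the arena, yet it scores as platform-only. A dash from the middle of the floor gets the same label. So finding hardly any darts in both zones tells me little about where they start.

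Could they really be short local hops? Some could, if rats wait beside the platform. But the task draws them to the opposite side, and reaching speed takes some distance. Could tracking jitter inflate the count? A minimum bout duration would handle that, and the missing first steps would still be the larger problem.

What share do I expect, then? I think the tight view will often catch the arrival and miss the launch. Three quarters is roughly a ceiling. My best guess is a minority captured in full, possibly very few. I am confident the labels cannot give the number, and less sure how low it is.

Before ordering, I would extend each dart in the overhead tracks backward and forward to near rest. Then I would count the share whose whole path, with room for the body, fits the proposed view. Set animal numbers from those complete captures per rat, and expect to need a mount covering the full route from lever to platform.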